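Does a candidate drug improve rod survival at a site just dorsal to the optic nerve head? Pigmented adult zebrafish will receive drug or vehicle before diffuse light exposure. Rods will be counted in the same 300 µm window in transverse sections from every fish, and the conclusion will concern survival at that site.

Each count equals the rods originally in the window multiplied by the fraction surviving. With comparable starting numbers at matched positions, mean drug count divided by mean vehicle count therefore estimates relative survival.

The nerve's ventral position causes trouble when windows represent retinal halves: rod loss reads as dorsal beside it, yet the lesion lies mostly ventral to the arc midpoint. Halves never enter this ratio, however. The nerve merely locates the same site in each fish. Count the planned window and compare the treatments there.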